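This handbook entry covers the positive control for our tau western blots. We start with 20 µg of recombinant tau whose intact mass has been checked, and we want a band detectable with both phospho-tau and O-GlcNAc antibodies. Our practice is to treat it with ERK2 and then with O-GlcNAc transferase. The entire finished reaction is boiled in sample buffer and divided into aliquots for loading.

1. Keep the usual order. Phosphorylating first causes trouble when sugar-rich tau must later be enriched by reversed-phase HPLC, because phosphorylation obscures that separation. This control is used whole, so there is no enrichment to lose.

2. Incubate with activated ERK2 and Mg-ATP for five hours at 37°C, since heavy phosphorylation modestly helps subsequent glycosylation.

3. Glycosylate with the transferase and UDP-GlcNAc for three days at 31°C, since shorter reactions add less sugar.

4. Boil and blot beside untreated tau to confirm that both signals depend on modification.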